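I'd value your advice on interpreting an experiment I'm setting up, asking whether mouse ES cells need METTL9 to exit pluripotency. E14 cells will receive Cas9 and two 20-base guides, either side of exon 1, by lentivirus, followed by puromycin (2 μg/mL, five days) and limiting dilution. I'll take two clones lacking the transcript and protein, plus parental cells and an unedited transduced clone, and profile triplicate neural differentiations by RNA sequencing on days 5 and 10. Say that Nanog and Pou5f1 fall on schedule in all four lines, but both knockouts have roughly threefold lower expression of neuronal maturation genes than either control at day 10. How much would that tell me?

The inference rests on two knockouts agreeing with each other and differing from both controls, so any alternative must explain that whole pattern.

Off-target cutting deserves consideration because both clones share the guides, and integrated Cas9 remains active through weeks of expansion. The intended sites are cut within days, leaving time for slower sites to accumulate mutations. However, only about 1–2% of the genome is coding, and a minority of genes would selectively impair neuronal maturation. Allowing roughly one to five sites efficiently cut in both clones, a 5% chance that each disrupts a gene, and a 5% chance that the gene matters here gives around 1% or less. Those figures are rough, but for reasonably specific guides this is much less likely than an effect of the confirmed knockout.

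Clonal variation is the larger competitor, since ES clones differ in differentiation efficiency and triplicate cultures do not add independent clones. One clone could be twofold or threefold off by chance. Both showing the same selective deficit, while the transduced control matches the parent, is considerably less likely. The few cell divisions before dilution could yield sister clones, but that is improbable from a pool with many founders, and distinct deletion junctions would exclude it.

Timing limits the interpretation. Nanog and Pou5f1 normally fall within the first few days, so a delay of a day could be over by day 5. A substantial block would still be visible. Likewise, day 10 captures maturation in progress, so a threefold deficit could reflect fewer neurons, slower development or lower expression per neuron.

The result would be good evidence that METTL9 is dispensable for exiting pluripotency under these conditions but is needed for normal subsequent neuronal differentiation. Re-expressing METTL9 would strengthen the attribution, and staining for progenitors and neurons, with a later time point, would locate the defect. The knockouts alone would not show whether its methyltransferase activity is responsible.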